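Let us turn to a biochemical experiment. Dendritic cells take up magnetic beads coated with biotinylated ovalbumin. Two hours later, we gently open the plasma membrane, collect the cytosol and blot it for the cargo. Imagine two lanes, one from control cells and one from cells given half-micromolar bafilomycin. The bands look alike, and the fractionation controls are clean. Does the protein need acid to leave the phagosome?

You can say, at most, that it doesn't need much. A blot cannot tell you what the drug did to the pH. Even this dose can leave some proton pumping, and if a small pH drop opens the door, both lanes will have a band. The evidence for this is narrow and laboratories disagree, so you find out in your own cells.

Put pHrodo on matching beads and sample live cells across those two hours, counting only internalised beads. Include untreated cells to see whether they acidify at all. Subtract the starting fluorescence from both the drug and vehicle readings, then divide the first by the second. That is the fraction of the response remaining. For pH itself, calibrate with ionophores in known buffers.

Now add a third lane, with ammonium chloride present throughout at the lowest concentration that keeps fluorescence flat. Check that cargo recovery still works. If the band survives both treatments and verified neutralisation, acid is dispensable as far as your blot can resolve. If only the base removes it, mild acidity may matter, though swelling or rerouted traffic could also explain that.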